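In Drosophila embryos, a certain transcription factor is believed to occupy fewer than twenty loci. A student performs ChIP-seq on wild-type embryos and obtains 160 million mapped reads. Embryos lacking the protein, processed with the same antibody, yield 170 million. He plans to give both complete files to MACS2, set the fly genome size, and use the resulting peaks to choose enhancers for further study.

Question 1. When can using every read lose peaks?

Answer. It can happen when a factor has few sites and its ChIP is roughly ten or more times deeper than the control. Random ChIP subsets near the control's depth can then reveal sites that MACS2's scaling misses.

Question 2. Does that apply to these embryos?

Answer. It does not. Both libraries are deep, but their sizes are nearly equal, so hardly any scaling occurs.

Question 3. How should he proceed?

Answer. He should call the complete files at q = 0.05, as planned, and confirm the sites in an independent embryo collection.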